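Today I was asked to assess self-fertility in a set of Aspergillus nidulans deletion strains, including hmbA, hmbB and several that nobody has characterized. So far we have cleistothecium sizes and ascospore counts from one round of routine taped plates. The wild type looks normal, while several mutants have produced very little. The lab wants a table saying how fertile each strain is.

A normal control does not tell me these plates suited the mutants, since wild type tolerates sealing and its absence alike. The hmbB deletion is fussier. Taped plates and ordinary unsealed ones both leave it nearly barren, whereas deep unsealed agar allows some full-sized cleistothecia.

Every strain therefore gets all three treatments, with 40–45 mL per 9 cm dish for the deep plates. I will use complete medium, matched veA backgrounds, free colony edges and darkness at 37 °C. The basis for this is modest, so my own comparison must decide. I expect hmbA to prefer sealing and stay almost sporeless anyway.

For hmbB, I must look around the perimeter and record large and miniature bodies separately. Plates for weeks two, four and six will capture both the slow rise in spores and their loss of viability.

I will measure and crush at least ten cleaned bodies singly, ignoring reddish debris when counting. Viability is 100 × colonies / spores plated, using 100,000 or more mutant spores. Each table entry will state volume, closure, age and sampling position.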